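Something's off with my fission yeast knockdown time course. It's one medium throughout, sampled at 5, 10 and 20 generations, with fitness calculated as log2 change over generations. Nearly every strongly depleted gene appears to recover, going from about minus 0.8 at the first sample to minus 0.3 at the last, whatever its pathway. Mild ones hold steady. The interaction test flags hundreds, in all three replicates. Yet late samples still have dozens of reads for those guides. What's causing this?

Your strong guides have most likely hit a floor, and dividing by more generations makes that look like recovery. Minus 0.8 over 5 generations is a log2 change of minus 4, while minus 0.3 over 20 is only minus 6. They fall to about 1.6% of their starting share when the early rate predicts virtually nothing. Mild guides never reach that floor, and the test mistakes the plateau for an interaction. All three replicates share this bias, so their agreement is no protection. Those dozens of reads probably are the floor.

My first suspect is a small fraction of cells with no working knockdown, through a lost or silenced effector or a defective guide cassette. They grow normally and keep contributing reads. Next is background from index hopping or PCR contamination, especially if late samples were handled or sequenced with the starting pool. Gradual weakening of knockdown across the culture is less likely, because mild guides should fade too.

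First plot undivided log2 change against generations, normalized to nontargeting controls, and look for strong guides leveling off at a similar depth. Then check for reads in unused index combinations or a sequenced PCR blank. The more decisive test is to reamplify one late sample with clean reagents and unique dual indexes, and sequence it apart from early samples. If the residual reads vanish, they were background. If they persist, suspect escapers, which you can confirm by growing two or three individual knockdowns for 20 generations and checking target RNA and the construct in survivors.

You probably don't need to repeat the screen. Estimate strong effects from the first 5 generations, fit mild ones across all samples, and exclude points near the floor or fit a model with a plateau. Set the current interaction hits aside. To find genes that really change over time, plot each guide's late log2 change against its early one and look for departures from a smooth fitted curve. To test this formally, you can estimate each strain's doublings as culture generations plus log2 change, align samples with cyclic LOESS and convert back to counts. That correction isn't well validated, can erase real global changes and can't rescue guides at the floor in both samples. Replot afterward so you don't adjust for generations twice, check that ribosomal genes are rarely hits, and confirm candidates individually.

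Next time, sample at 0, 3, 5, 7 and 10 generations, keeping 20 for mild effects. If escapers are responsible, use a freshly verified effector strain and keep it uninduced until time zero, if your system allows.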